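How long does the label on a tube stay true? I've been reading that single ribosomes purified from certain bacteria can be full of pairs by the time they reach the microscope. Probably those carrying a pairing factor catch partners after separation. Anyone using that fraction as a pair-free control would discount real pairs.

Worm RNA offers another case. Warming the animals in detergent and a protein-digesting enzyme can fragment it, probably because nucleases keep working during the slow lysis. The yield stays normal, so a concentration check reveals nothing.

The chemistry differs, but both preparations seem to go on changing after the experimenter has decided what they contain.

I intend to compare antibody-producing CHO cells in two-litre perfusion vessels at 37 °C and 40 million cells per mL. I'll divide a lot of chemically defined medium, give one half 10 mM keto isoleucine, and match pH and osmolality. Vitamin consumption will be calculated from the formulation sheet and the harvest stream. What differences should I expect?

My formulation sheet is like the label on the ribosome fraction, since it describes the mixture before its components could act on each other. Matching pH and osmolality, like checking RNA yield, would miss the change.

Neither analogy tells me which vitamin to suspect. That has to be known: keto isoleucine at this dose can lower riboflavin by roughly two thirds before cells are added, whereas thiamine forms adducts when warm but is barely depleted. I should therefore expect apparently greater riboflavin consumption with the supplement, even if the cells behave identically.

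That size is too rough to serve as a correction, and the mechanism and rate are unsettled. I'll measure riboflavin in each finished medium, using standard addition to exclude ion suppression, and repeat on cell-free portions held under feed and vessel conditions. Uptake will be perfusion rate times measured inlet minus outlet, less chemical loss in the vessel, all divided by viable cell density. If growth differs too, I'll test whether restoring riboflavin changes it before crediting the keto acid.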